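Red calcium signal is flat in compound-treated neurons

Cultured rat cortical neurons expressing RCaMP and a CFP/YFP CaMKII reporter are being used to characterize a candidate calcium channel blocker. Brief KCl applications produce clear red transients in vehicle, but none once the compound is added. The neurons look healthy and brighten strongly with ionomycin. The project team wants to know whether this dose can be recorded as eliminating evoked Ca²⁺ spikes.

Possible cause: The spikes may have shrunk below RCaMP's working range. Occupancy is roughly Cⁿ/(Kdⁿ + Cⁿ) at Ca²⁺ concentration C. Taking n = 2, a rise from 50 to 150 nM spans about 2% of an early RCaMP's range (Kd near 1 μM), versus 40% for YC-Nano50 (about 50 nM). Ionomycin's large rise cannot test this.

What to do:

1. Express YC-Nano50 together with RCaMP in sister cultures, without the spectrally overlapping CaMKII reporter.
2. Apply identical KCl pulses with and without compound. Pretreat, and keep the compound in all washes.
3. Subtract background and normalize the yellow/cyan ratio and red intensity to baseline. Check that both follow every vehicle pulse.
4. Score YC-Nano50 rises that track the pulses, reverse and exceed buffer-only responses.

Interpretation: A response from YC-Nano50 alone means that spikes persist in the sister cultures, although their size remains unknown. If both indicators are silent, confirm that ionomycin can still raise the YC-Nano50 ratio before recording "no detectable spikes." Support for this approach comes from uncalibrated traces with H89 in MIN6 cells, so rely on these controls to validate it in neurons.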